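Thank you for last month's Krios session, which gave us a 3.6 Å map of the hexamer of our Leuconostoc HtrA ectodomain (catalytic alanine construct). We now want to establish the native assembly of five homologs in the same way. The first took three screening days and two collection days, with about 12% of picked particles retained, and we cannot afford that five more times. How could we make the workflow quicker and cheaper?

We would measure wild-type assembly in solution and reserve the Krios for one or two homologs. First, though, check that the hexamer is the native state. A Gram-positive HtrA ectodomain can be monomeric as wild type yet hexameric as the alanine mutant. Captured host peptides or the substitution itself may be responsible, so five more alanine constructs could all mislead you. Retaining 12% of picks is not unusual, but the map says little about which species dominates, especially as cryo-EM largely misses monomers this small.

Start by comparing wild-type and alanine ectodomains by SEC-MALS at matched concentrations. If both are hexameric, that is reassuring. If only the mutant is, assign the resting state from the wild type and report the hexamer as mutant-associated, though it could still reflect a substrate-bound state. Look for bound peptides by LC-MS and see whether the hexamer survives denaturing purification and refolding, although surviving would not make it native. In the data you have, look for unexplained density at the active sites, PDZ grooves and central cavity, including in a refinement without symmetry, and reclassify the discarded particles for trimers.

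For the five homologs, use fresh wild-type protein, kept cold and checked for clipping on a gel. Inactivation may well be unnecessary, and an intact monomer that cleaves beta-casein is a valid result, so do not assume a trimer. Where self-cleavage forces you to use a mutant, strip and refold it first, and call the assignment provisional, since stripping cannot undo an effect of the mutation. Mass photometry takes minutes at 10 to 50 nM, but weak oligomers may dissociate and monomers sit near its detection limit. Rely mainly on SEC-MALS, injecting 100 µL at roughly 0.5, 1.5 and 5 mg/mL, and use sedimentation velocity for ambiguous cases. Adding beta-casein to stripped mutants will test whether substrate drives their assembly. Allow about a week once the proteins are purified, and report the results as ectodomain assemblies, since membrane anchoring may change them.

Where you need the shape of a larger species, negative stain usually takes about half a day per sample. For those that merit a structure, freeze directly from the gel filtration peak, screen several homologs in one 200 kV session, and use live 2D classification to abandon poor grids within an hour. Start from your successful freezing conditions, train a picker on all good particle classes, and stop collecting when the map stops improving. With good grids, two samples may fit into one Krios day.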